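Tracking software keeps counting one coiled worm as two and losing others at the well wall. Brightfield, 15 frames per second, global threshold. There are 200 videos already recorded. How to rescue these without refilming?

These are very likely rescuable, because both errors usually come from the global threshold. The dark wall swallows worms, and pale stretches of a coiled body drop out and split it.

In Fiji or OpenCV, build a background for each video from about 100 frames spread across it, and divide every frame by that. For dark worms, use the 90th percentile or maximum, as a median absorbs slow movers. Completely still worms will vanish either way, so if paralysis matters, use a heavily blurred background or local thresholding instead. Align the frames first if the plate drifts.

Mask just outside the well floor, threshold generously, apply a closing of about one worm width, and discard objects below a third of a worm's area. Turn off watershed splitting and shape filters, which mishandle coils. Let tracks bridge gaps of 5 to 10 frames, and cap the count at the number loaded.

Tune on ten varied videos, check against hand counts in ten others, then batch the lot with fixed settings. Compare errors between treatments, since drugs can cause coiling.

If the masks still break up, train an ilastik pixel classifier on coils and wall examples. Worms you can't see by eye are unrecoverable, so mark those frames missing. And if you only need motility, frame-to-frame pixel change per well avoids tracking entirely.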